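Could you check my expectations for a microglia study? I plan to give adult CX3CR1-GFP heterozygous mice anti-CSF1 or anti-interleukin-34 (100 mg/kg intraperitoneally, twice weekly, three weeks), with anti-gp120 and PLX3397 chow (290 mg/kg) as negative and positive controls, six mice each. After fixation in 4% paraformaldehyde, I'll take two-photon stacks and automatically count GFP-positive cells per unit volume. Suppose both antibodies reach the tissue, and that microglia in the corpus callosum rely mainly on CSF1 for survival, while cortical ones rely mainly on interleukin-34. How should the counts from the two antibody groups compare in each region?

If I imagine these counts proving wrong despite good controls, I first suspect the step where a green cell is equated with a surviving cell. Anti-gp120 would look normal and PLX3397 would empty the images, yet neither would reveal an antibody merely dimming GFP below the counting threshold.

How much dimming would that take? The CX3CR1 knock-in makes microglia very bright even in heterozygotes, and their cell bodies normally stand well above background after paraformaldehyde fixation. A modest fall in expression would leave them countable. To mimic the predicted pattern, each antibody would have to nearly silence the reporter in a different region while sparing cells deprived of their main survival signal. I find that much less likely than cell loss. Iba1 or PU.1 staining in a few sections would confirm it.

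I also wonder whether the unblocked ligand could rescue the cells, since both act through CSF1R. Rescue would need enough of that ligand locally, and the stated dependence implies there is too little. It could soften depletion but should not reverse the pattern. With antibody reaching the tissue and dosing continuing for three weeks, repopulation should also be limited.

I therefore expect fewer microglia with anti-CSF1 than with anti-interleukin-34 in the corpus callosum, and fewer with anti-interleukin-34 than with anti-CSF1 in the cortex. In each region, the antibody against the minor ligand should leave counts near the anti-gp120 level, while PLX3397 will probably deplete both regions most strongly.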